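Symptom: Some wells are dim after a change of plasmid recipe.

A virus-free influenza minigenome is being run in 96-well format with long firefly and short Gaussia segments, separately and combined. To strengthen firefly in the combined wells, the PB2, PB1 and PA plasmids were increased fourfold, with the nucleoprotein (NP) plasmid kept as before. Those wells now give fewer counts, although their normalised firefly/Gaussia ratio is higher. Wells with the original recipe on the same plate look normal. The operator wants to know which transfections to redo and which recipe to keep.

Most people would first repeat the dim wells with fresh DNA. That will probably reproduce the result, because raising polymerase without NP can really lower expression, particularly from the long segment. Keeping the recipe for its better ratio will not help either, since that ratio can climb while every signal falls.

1. Decide whether anything failed. Normal original-recipe wells and close replicates argue against a technical fault. A control expressed independently of the viral polymerase gives further assurance. Do not use the Gaussia segment for this purpose, as it competes and responds to the recipe. Redo only transfections that fail these checks.
2. Compare the dim firefly readings with background. If they are close to it, ratios built on them are unreliable.
3. Raise NP fourfold as well, restoring the original proportions. This is the change most likely to recover firefly, even if extra NP has done nothing for you in the past. Run it beside the original recipe, extra NP only and extra polymerase only, all with equal total DNA.
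4. For each recipe, include replicates of each reporter separately and of the pair. Express every raw reading as a multiple of its original-recipe equivalent.
5. Work out R = (firefly paired / Gaussia paired) / (firefly separate / Gaussia separate) for each recipe. Below one, Gaussia has the advantage. If R has risen, look at all four numbers to see whether separate firefly has simply dropped.
6. Keep a new recipe only if raw firefly in the paired wells exceeds its original level. Record the gain seen across repeat runs as your expected value, because the fold change in R will not predict it.

The suspected cause is a shortage of NP relative to polymerase, but limiting host factors have not been ruled out. The evidence is narrow, so let the four-recipe comparison decide for your cells and constructs.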